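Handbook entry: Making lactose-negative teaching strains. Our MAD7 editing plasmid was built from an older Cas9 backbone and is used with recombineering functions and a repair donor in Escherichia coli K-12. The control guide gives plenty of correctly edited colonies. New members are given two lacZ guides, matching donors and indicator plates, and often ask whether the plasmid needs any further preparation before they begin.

1. Keep the validated MAD7 cassette unchanged. Inherited designs cause trouble in the yeast K. phaffii, where MAD7 must enter a nucleus and Cas9's SV40 localization signal can serve it poorly. E. coli has no nucleus, so comparing signals would gain nothing.
2. Induce recombineering and introduce each guide with its donor, because unrepaired cuts usually kill these bacteria.
3. Run the control guide alongside, so that a failed guide can be distinguished from a failed procedure.
4. Restreak white colonies from X-gal/IPTG plates and sequence lacZ, because color cannot establish the exact edit.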